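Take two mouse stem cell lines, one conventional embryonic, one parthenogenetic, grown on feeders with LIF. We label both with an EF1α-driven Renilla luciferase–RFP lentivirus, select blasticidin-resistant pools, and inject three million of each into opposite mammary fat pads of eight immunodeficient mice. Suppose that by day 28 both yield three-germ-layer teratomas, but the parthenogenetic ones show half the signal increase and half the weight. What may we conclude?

You might wonder whether labelling has changed the cells, since lentiviral insertion or reporter expression can affect growth and differentiation. To explain your result, however, it would have to halve tumour growth in one line relative to the other. Both receive the same construct and selection, pools average over many insertion sites, and both still form all three germ layers, so that is unlikely.

Reporter silencing or uneven coelenterazine delivery could also lower the light output, but neither would halve tumour weight. The agreement between those two measurements supports a real growth difference, and using opposite fat pads controls for differences between hosts.

You can conclude that both lines are pluripotent by the teratoma criterion, and that this parthenogenetic line produces about half as much teratoma growth as this conventional line over 28 days at that site. The data do not separate slower proliferation from greater cell loss or earlier differentiation. With one line of each type, keep the claim to these lines, because attributing the difference to parthenogenetic origin or imprinting would require further independently derived lines on a matched background.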